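Anyone working with phages would expect the same genome to give the same host range. From my reading, though, the set of bacteria that a stock inhibits can widen or shrink severalfold with the strain it was last grown on. Purifying it doesn't remove the difference, which possibly reflects DNA methylation.

Seedlings do something comparable. Arabidopsis kept waiting in small wells gives fainter, delayed daily rhythms afterwards, though recording conditions are identical, and the reason isn't known. I take from both that a specimen brings its previous surroundings to the measurement.

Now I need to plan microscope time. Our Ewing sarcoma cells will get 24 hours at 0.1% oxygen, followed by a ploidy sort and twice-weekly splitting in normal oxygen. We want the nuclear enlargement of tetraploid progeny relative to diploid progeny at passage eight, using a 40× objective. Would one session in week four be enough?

One session presumes that my comparator stays as sorted, despite where it has been. The chamber is my equivalent of the last host or the cramped well, and sorting need be no more cleansing than phage purification. What I couldn't have guessed is the delay: in one Ewing line, exposed diploids begin normal and reach roughly tetraploid nuclear size by passages six to ten. A late snapshot could suggest that nothing enlarged.

Never-hypoxic diploids don't shift, so I'll sort an unexposed flask too and use its diploids, split on the same schedule, as the reference. I'll book imaging for all fractions after sorting and at passages four and eight, with DNA cytometry at the first and last sessions.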